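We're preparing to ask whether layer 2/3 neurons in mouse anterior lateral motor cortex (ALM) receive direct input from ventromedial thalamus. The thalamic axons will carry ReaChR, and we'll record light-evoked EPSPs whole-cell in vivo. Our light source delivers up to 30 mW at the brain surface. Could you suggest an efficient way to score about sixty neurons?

Use drugs on an initial subset, then let response timing classify the rest. Simply counting EPSPs risks including local relays, while blocking spikes for every cell costs you further normal recordings at that site.

1. Set the light to 20 mW across 400 µm, with 2 ms pulses. Take baseline latency as the interval from light onset to 10% of EPSP height.

2. Bathe the craniotomy in 1 mM tetrodotoxin, establish that spiking has ceased, and restimulate. Despite what slices would suggest, expect some EPSPs to remain in ALM. Those cells are connected.

3. You may not need 4-aminopyridine. Add it at 100 µM, alongside the tetrodotoxin, in several cells, prioritizing lost responses. Retain it for calibration if any recover. Leave it out if none do and fast EPSPs held up without it.

4. Check that baseline latencies of connected cells fall below 5 ms and the others above. Continue drug testing if the ranges overlap.

5. With that separation confirmed, record the remaining neurons drug-free at unchanged light settings, and log onsets under 5 ms as inferred direct inputs.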